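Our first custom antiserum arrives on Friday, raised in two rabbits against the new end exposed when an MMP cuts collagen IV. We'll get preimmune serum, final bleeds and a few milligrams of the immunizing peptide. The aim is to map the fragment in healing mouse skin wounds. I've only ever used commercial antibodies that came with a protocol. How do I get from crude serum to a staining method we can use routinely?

I'd screen both rabbits, affinity purify the better serum, then optimize staining. Keep the sera separate and freeze aliquots. Order a peptide spanning the uncut site now, because you need to show that the antibody requires the new end.

Titrate final and preimmune sera by ELISA against both peptides, from 1:100 to about 1:1,000,000, avoiding the immunizing carrier. Also blot intact and MMP-digested collagen IV. Choose on selectivity ahead of titer.

Couple 1 to 2 mg of immunizing peptide to resin, leaving the new end free, and load 5 to 10 ml of serum. Elute with 0.1 M glycine, pH 2.5, straight into Tris, dialyze into PBS, then pass over a spanning peptide column and keep the flow-through.

Start with acetone-fixed frozen sections of day 3 to 7 wounds. Block with 5% serum from the secondary's host, try 0.3, 1, 3 and 10 µg/ml overnight at 4°C, and detect fluorescently. If you need paraffin, compare citrate and Tris-EDTA retrieval, avoiding proteases, which can create or destroy your epitope.

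Include unwounded skin, matched preimmune IgG and an MMP-treated section as a positive control. The immunizing peptide should block staining while the spanning peptide should not. Costain for total collagen IV, and distrust signal in the sticky scab.

A cleavage-site antibody can be selective on blots yet cross-react in sections, so check that staining falls in wounds depleted of the fragment by MMP knockout or inhibition. Also blot wound extract beside your digested collagen IV. A matching band supports cleavage, though a missing one is inconclusive.

Once it works, freeze small antibody aliquots and include a reference wound in every run.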